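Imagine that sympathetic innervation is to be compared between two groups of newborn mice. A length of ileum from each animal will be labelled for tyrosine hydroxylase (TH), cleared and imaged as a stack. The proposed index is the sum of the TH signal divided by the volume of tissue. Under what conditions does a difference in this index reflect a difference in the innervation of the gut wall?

Stacks of cleared neonatal mouse ileum do not always contain the same anatomy, even when the pieces look equally intact. Some lack part of the muscle coat and the myenteric plexus within it, and incoming axon bundles are intensely bright. Images are the basis for both statements, so the terms below have no measured values.

Let a complete wall have signal S and volume V, making S/V the desired index. Let damage remove signal s and volume v, and let bundles add signal B and volume b. Setting aside mucosa and contents, the observed index is:

(S − s + B) / (V − v + b)

Bundles alone raise the index if B/b exceeds S/V. Damage alone lowers it if s/v exceeds S/V, but the lost coat mixes bright plexus with dim muscle, so the change could go either way or be negligible.

The solution is to choose a region where all four unwanted terms are zero. Inspect each sample's 3D surface, reconstructed from autofluorescence, and keep only wall with both plexuses complete. Exclude incoming bundles, mucosa and contents, then calculate S/V there for every animal.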